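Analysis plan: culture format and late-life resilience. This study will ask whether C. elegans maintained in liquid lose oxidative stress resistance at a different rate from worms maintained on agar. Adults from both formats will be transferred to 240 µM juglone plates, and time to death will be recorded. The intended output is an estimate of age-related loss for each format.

The reference age will be determined by measurement. Juglone resistance can peak near day 3, with day 1 adults faring worse than day 12 adults, so a fixed day 1 baseline could turn a decline into an apparent gain. Because laboratories report differing early trends, a pilot will establish ours.

1. We will sample days 1, 3, 5, 8 and 12 in each format, recording hours since the final molt.
2. Staggered cohorts will share one fresh plate batch, with hourly scoring of at least three biological replicates of twenty worms per group.
3. Loss will be calculated as 1 − (median survival on day 12 ÷ median survival at that format's peak), and reported with the full age profile.
4. Adults will receive 25 µM FUdR to prevent internal hatching. Early juglone and heat comparisons will be repeated without it.
5. Age rankings will be checked against 37°C heat and against 2–4 mM paraquat scored daily.

A reversal limited to juglone will be rerun and labeled assay-specific. We will not attribute it to uptake, which remains untested, since early gains can also reflect stronger defenses.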